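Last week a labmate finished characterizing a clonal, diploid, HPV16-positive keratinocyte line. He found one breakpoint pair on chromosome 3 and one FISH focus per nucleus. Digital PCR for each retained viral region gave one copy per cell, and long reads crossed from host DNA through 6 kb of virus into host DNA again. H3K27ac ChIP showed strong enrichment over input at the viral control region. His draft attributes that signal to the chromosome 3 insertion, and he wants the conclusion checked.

Viral ChIP reads are pooled from every viral copy in the sample, so their meaning depends on how many copies there are and where they sit. Trouble arises in multicopy lines, where a virus-only tandem array can go unnoticed beside a mapped array of alternating viral and host DNA. In those lines, one breakpoint pair, one focus and matching viral and flanking amplification do not establish a single array. Fiber-FISH and a single-cutter Southern blot are then needed to apportion the copies.

This line has one viral copy per cell, and the long reads show that copy from end to end at chromosome 3. Nothing is left over to form another array or dilute the enrichment, so those extra experiments are unnecessary.

His attribution is right. He should calculate ChIP/input enrichment as usual, check it against a negative control region and across replicates, and report it for this site. The draft can state that the line carries a single-copy HPV16 integrant whose control region is marked by H3K27ac.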